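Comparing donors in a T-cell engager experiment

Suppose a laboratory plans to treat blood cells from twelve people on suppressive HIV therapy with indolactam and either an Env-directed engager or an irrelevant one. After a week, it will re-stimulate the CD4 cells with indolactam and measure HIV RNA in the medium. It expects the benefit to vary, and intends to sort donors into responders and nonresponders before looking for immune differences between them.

Such a sorting risks mixing donors who gain nothing with donors in whom a gain could not be measured. In approximately half of people, prior indolactam is enough to reduce the RNA released on re-stimulation, and Env engagers give no detectable further reduction. Among the rest, engagers lower the readout in some and not in others.

To separate these patterns, include vehicle and indolactam-only pretreatments beside both engager arms, in replicate, and re-stimulate all four alike. Present every donor's active-versus-control result, grouped by whether indolactam alone fell below vehicle. Repeat those arms each time, as a person's group could conceivably change between experiments.

Next, ask whether the expected reduction would stand out against the level and spread of each irrelevant-engager arm. A lowered baseline can pass this test, and an unchanged but noisy one can fail it. Where it passes, the comparison measures the engager's added effect on inducible RNA under this regimen. The laboratory should call donors nonresponders only when they pass, and list the remaining nulls as inconclusive.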